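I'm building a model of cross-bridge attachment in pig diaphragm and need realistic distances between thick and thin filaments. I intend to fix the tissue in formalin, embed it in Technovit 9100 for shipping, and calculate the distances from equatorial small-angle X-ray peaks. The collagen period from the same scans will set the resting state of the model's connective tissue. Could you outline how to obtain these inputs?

Change the preparation, or your model will inherit distances about 30% too small. This resin moves myofibril peaks to roughly 1.4 times native q and removes collagen's D-period peaks, which does not mean the collagen is gone.

That knowledge rests on very little bovine muscle. Before relying on any blocks, scan unprocessed, ready-to-embed and embedded pieces of one diaphragm to see where peaks shift or vanish.

For the model, take both inputs from unembedded tissue, shipped refrigerated in formalin and scanned within 72 hours, sealed against drying.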